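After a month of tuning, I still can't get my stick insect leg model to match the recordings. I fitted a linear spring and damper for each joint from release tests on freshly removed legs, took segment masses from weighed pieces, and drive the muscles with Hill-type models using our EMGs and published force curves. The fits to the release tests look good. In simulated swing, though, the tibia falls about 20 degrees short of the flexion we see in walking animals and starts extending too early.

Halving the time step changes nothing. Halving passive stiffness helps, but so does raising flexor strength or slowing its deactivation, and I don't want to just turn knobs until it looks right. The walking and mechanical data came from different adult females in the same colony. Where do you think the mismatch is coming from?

My first suspect is the passive stiffness, despite the good fits. A stick insect tibia is so light that its release is usually overdamped, so the trace constrains the ratio of stiffness to damping but barely constrains either alone. An overly stiff spring would both limit flexion and return the tibia early. Your three adjustments all shift the same torque balance, so walking kinematics alone won't separate them.

I'd check these in order:

- The passive scale may be undetermined. Halve stiffness and damping together and rerun the releases. If the fits barely change, measure static torque directly with small weights or a calibrated fibre, every 10 to 15 degrees across the walking range. Use that curve in the model, which also fixes any nonlinearity or wrong rest angle.
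- The removed leg may not represent a walking one. Residual muscle tone or drying can stiffen it, whereas common inhibitory input and continual movement reduce resistance during walking. Compare an attached, denervated leg with the same leg after removal, cycling at step frequency first. Also check for double counting today: your release fits already include passive muscle, so parallel elasticity in the Hill models adds it twice.
- Flexor activation may decay too quickly. Stick insect muscle relaxes slowly, and EMGs can underrepresent slow motor units. Compare your simulated twitch and relaxation with published flexor recordings, and fit the time constants to those. Check the extensor channel for flexor crosstalk too.

Once the passive curve is measured, run the recorded angles through the model to calculate the missing torque. An error that tracks angle implicates the spring, one that tracks velocity implicates damping or the force-velocity curve, one during the flexor burst suggests strength or moment arm, and one just after it suggests deactivation.

Differences between females could contribute, so try each animal's passive parameters separately. If that spread covers 20 degrees, or the checks remain ambiguous, record walking, passive torque and stimulated flexor force in the same three or four animals, holding some steps back for validation.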